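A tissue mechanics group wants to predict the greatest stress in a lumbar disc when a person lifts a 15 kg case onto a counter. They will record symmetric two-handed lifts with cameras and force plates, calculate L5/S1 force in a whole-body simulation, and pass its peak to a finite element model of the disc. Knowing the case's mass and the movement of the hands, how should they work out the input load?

Three things act on the case: gravity, the hands and any supporting surface. With mass m, acceleration a, gravity vector g, total force from the hands H and surface force S, Newton's law gives ma = mg + H + S. Assuming that the hands share equally and move with the case, each feels

F = −H/2 = −(m/2)(a − g) + S/2.

Using mass alone assumes S = 0, which holds in mid-air. That this omitted term explains the spinal error is likely, though hand moments and grip forces may contribute. The error itself is known from paced box lifts in the OpenSim lifting full-body model: most pickup and placement peaks are inflated, by up to about a quarter. The disc model would inherit any excess.

Unaccounted force should surface in the vertical pelvis residual, the simulation's artificial balancing force. Results differ between labs, so check yours, treating a peak as unverified wherever that residual tops 5% of peak net external force.

Measuring F makes knowing S unnecessary. The group should therefore apply six-axis handle readings in laboratory coordinates, omit the case's mass, and export the resulting peak.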